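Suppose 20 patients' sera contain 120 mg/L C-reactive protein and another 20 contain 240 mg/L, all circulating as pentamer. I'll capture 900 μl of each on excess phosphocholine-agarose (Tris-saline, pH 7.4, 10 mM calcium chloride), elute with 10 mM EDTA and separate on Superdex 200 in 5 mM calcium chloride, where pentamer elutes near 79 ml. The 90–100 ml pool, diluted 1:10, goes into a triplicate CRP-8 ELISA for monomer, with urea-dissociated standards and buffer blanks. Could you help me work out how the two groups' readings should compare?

Both groups should read at or near the buffer blank, with no meaningful twofold difference. The assay is looking for monomer, and neither group has any to begin with.

Each sample supplies about 108 or 216 μg of pentamer. With excess resin, both amounts should bind in calcium and come off in EDTA, so the second group should give roughly twice the peak near 79 ml. That peak lies well ahead of your 90–100 ml pool, which is where you would look for free subunits of about 23 kDa.

Could the EDTA step itself make monomer? Calcium does stabilise CRP, and if a fixed fraction fell apart, the readings would track the starting concentration. However, removing calcium mainly releases the protein from phosphocholine, while the contacts between subunits hold. Efficient dissociation needs chelation combined with something harsher, such as concentrated urea or heat, and dissociation without those generally takes prolonged calcium-free storage. Your protein spends a short time in EDTA at neutral pH and then returns to 5 mM calcium on the column. EDTA elution is a standard way to prepare intact pentamer, so I would not expect it to create an appreciable monomer signal here.

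The urea-dissociated standards should give a normal curve, confirming that the ELISA works. Report patient values that fall below its detection limit as undetectable, without calculating a ratio between the groups.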